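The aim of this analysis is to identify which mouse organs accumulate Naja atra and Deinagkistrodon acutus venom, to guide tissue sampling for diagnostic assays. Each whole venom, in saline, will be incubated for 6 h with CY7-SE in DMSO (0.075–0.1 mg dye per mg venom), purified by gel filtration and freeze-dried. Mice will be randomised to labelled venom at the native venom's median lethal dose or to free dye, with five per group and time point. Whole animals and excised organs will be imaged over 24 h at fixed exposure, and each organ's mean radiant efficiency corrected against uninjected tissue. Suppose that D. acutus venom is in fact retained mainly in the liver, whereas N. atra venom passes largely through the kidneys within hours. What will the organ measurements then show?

CY7-SE forms stable amide bonds with protein amines, so organ fluorescence follows venom proteins and, later, their fragments. Modifying lysines could alter activity, but the dye supplied amounts to roughly one molecule per small cobra toxin and a few per larger viper enzyme, and coupling in saline will be incomplete. Such light labelling may trim potency, but it adds little mass, leaving small toxins filterable and larger proteins subject to hepatic uptake. It is unlikely to change which organ dominates.

We therefore expect D. acutus venom to give its highest corrected radiant efficiency in the liver, persisting at later time points. N. atra venom should give a kidney peak within the first hours that declines towards 24 h, with bladder signal in whole-animal images. The free-dye group will show the pattern and timing of unconjugated label for comparison. Organs will be ranked from the excised images, where overlying tissue cannot obscure them. This result would direct sampling to liver for D. acutus, and to kidney and early urine for N. atra.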